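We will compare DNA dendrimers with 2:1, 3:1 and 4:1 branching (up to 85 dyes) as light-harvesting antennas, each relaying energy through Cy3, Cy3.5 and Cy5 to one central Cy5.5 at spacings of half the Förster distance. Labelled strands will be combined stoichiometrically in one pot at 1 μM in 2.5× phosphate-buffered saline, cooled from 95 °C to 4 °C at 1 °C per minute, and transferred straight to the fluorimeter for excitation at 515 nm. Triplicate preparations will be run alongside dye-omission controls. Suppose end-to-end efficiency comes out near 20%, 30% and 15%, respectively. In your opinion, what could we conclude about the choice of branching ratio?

These antennas funnel excitation inward from many donors to one acceptor. At half the Förster distance, an ideal step is about 98% efficient, and extra branching adds absorbers and parallel routes. Efficiencies of 15–30% therefore indicate large losses, and the comparison depends on whether those belong to the architecture or to the preparation.

Assembly matters most. The three designs carry 15, 40 and 85 dyes, and the larger ones need many more strands to find their places. Small stoichiometric errors and kinetic trapping during a 90-minute anneal can leave free strands and partial structures. Without purification, their Cy3 absorbs light but delivers nothing to Cy5.5. This should penalise 4:1 most, and could explain the entire drop: if only a third of its donors were connected to a core, an observed 15% would mean about 45% for those donors. Triplicates would repeat that shortfall, and dye-omission controls would not measure it.

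Optical density also rises with branching. If 1 μM refers to whole dendrimers, the 4:1 sample contains 64 μM Cy3, giving an absorbance of roughly 5 per centimetre at 515 nm. Attenuated excitation and reabsorbed emission would then distort the three samples unequally.

You could conclude that 3:1 gives the highest apparent efficiency under this protocol, but not that it is the best branching ratio. Crowding and dye self-quenching might truly disadvantage 4:1, but these data cannot distinguish that from poor assembly. Efficiency is also different from light collected: multiplying by the Cy3 counts of 8, 27 and 64 gives relative deliveries of about 1.6, 8.1 and 9.6 per core.

Before choosing, measure assembly yields by native gel or size-exclusion chromatography, purify the complete structures, and repeat the spectra at absorbances below about 0.1. If 3:1 still leads, its efficiency advantage can be credited to the design.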